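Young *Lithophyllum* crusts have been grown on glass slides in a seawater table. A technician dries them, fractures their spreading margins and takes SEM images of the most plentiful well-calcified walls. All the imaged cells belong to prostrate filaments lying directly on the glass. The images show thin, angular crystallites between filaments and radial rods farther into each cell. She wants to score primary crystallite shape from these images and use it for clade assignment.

The right procedure follows from how a wall comes to be seen in a fracture.

1. A fracture exposes whichever tissues it crosses. In a thick crust, most of that area is perithallus, so convenient fields usually come from there. Its primary crystallites often look ragged or granular, as do those of the epithallus. That is when a rhomboidal type can be misread, and when one must seek out a basal or secondary hypothallus.

2. These cells grew directly on the glass, which makes them primary hypothallus. The convenient walls are already those in which plates are clearest. She can score the images she has, just as she planned.

3. Each wall contains more than one kind of mineral deposit. Primary crystallites lie outermost, parallel to the membrane, while secondary rods and a granular lining lie toward the lumen. She should therefore read shape at the boundaries between filaments.

4. A thin plate reveals its outline only when it faces the viewer. She should pass over edge-on plates, which resemble rods tracing the cell outline, and examine face-on patches for tightly packed rhomboids about 0.3–0.4 µm across, possibly stacked.

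5. Any single wall may have broken awkwardly. She should confirm the shape in several cells, note the tissue with the score, and compare it only with scores from matching tissue.

6. Related species share these shapes. Rhomboidal plates with radial secondary rods would thus support Lithophylloideae, while a species name would need other characters or DNA.

7. The evidence on hypothallial shape is slim, reports from other labs are mixed, and such rhomboids are not known to be unique to this clade. A look at the same layer in a sequenced reference lets her check her reading.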